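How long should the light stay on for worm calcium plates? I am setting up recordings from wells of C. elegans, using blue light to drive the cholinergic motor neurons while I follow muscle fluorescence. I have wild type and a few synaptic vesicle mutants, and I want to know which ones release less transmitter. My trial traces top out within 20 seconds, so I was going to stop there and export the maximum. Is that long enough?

Best answer: Stopping there could make your most impaired strains look healthy. Loading and priming mutants can reach a normal maximum with almost no evoked current, probably because their muscle becomes more excitable. Don't count on an oversized peak to flag them either. What gives them away is fading early under continued drive.

After a baseline, leave the blue light on for about 120 seconds. Do this even with a slow-closing channelrhodopsin, since yellow imaging light closes it. Use about 1,000 worms per well and at least three independent replicates, and check that worms raised without retinal give flat traces.

Remove the blue-light offset and compute N(t) = ΔF(t)/ΔF(peak) for every well. Plot mutant minus wild type, looking for negative values after roughly 20–25 seconds. For a single score, try mean N(t) over 90–120 seconds, tune the window on pilot controls, and then fix it. That score is unvalidated, so check it on fresh controls.

Still export the maximum, because receptor or synaptotagmin defects shrink the response and normalisation hides that.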